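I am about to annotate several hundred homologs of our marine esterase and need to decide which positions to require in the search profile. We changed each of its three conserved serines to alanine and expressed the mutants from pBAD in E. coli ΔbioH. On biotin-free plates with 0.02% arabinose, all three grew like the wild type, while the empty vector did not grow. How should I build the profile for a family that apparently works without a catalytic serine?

Hold the annotation and restreak all strains on biotin-free M9 with 0.2% glycerol, 0.1 U/mL avidin and no arabinose. Biotin demand is so tiny that an overproduced enzyme can sometimes satisfy it without its nucleophile, so your plates have excluded no serine. Provided the wild type grows uninduced and the vector fails, a mutant needing arabinose marks your likely nucleophile. If the wild type needs induction, score at the minimum that works. Confirm the defect with dilutions of purified protein, since instability looks similar, and then require that serine in your profile.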